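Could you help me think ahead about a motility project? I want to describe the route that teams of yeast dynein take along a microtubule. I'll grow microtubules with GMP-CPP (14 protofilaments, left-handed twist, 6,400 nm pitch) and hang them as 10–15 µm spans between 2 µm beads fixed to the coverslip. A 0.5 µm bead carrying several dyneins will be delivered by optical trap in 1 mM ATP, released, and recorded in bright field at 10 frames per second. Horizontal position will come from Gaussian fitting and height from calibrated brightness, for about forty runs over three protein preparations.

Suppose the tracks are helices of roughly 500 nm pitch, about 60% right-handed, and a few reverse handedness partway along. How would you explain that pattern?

A team following one protofilament would trace a left-handed helix of 6,400 nm pitch. Yours are about thirteen times tighter and turn both ways, so lattice twist contributes little, and a fixed twist cannot explain reversals. Circling 14 protofilaments in 500 nm requires roughly one net sideways move per 36 nm travelled. Sustained helices imply that this bias persists over many steps, plausibly set by the arrangement of engaged motors and changing as they detach or bind. A split of 24 to 16 is compatible with chance, so it establishes no right-handed preference.

The pattern indicates that dynein teams switch protofilaments in either direction, with a persistent sideways bias that occasionally flips.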